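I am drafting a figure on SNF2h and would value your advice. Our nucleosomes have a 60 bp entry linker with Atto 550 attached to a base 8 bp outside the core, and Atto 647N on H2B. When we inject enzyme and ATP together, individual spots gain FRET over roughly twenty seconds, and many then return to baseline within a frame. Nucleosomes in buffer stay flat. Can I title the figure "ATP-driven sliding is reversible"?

Hold that title until you have two comparisons.

Start with a native sliding gel of your exact substrate beside unlabelled and exit-labelled versions, using identical linkers and conditions. Compare product positions and the ratio of product to total nucleosome intensity. Your dye gets dragged into the core and may obstruct it, so each return could be an aborted attempt.

Next, inject SNF2h without nucleotide, and separately with a non-hydrolysable analogue. Your buffer control cannot reveal binding effects, which can supply around half the rise and just as many resets. Compare peaks and reset frequencies within one octamer labelling class, discarding blinks and bleaching. Assign only the excess in ATP to hydrolysis.

If the label reduces sliding, say that DNA is drawn inward and that the resets may be caused by the dye. Then follow productive movement with an exit label, keeping your long entry linker.

Obstruction rests on little evidence and findings elsewhere are mixed, which is why you should test it yourself. If sliding is normal and resets need ATP, reversal is a fair interpretation.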